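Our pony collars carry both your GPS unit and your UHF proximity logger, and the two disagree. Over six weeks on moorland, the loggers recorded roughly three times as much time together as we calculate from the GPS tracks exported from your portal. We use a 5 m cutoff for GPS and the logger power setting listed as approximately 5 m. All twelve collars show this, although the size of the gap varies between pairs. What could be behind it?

Most likely GPS is undercounting, because a few metres of error per collar often puts neighbouring ponies over 5 m apart. The loggers may also overcount. Check in this order:

1. Recalculate GPS contacts at 10, 15 and 20 m, using only times when both collars have fixes. A closing gap suggests position error or longer UHF reach.
2. Test that reach, which varies with collar and body position. Mount collars at neck height on water containers 2, 5, 10 and 20 m apart, for an hour each. Lower the power if they regularly connect at 10 m.
3. Check that logger timeouts aren't bridging separate encounters, and merge reciprocal records rather than summing them.

For the existing data, use the loggers for close contact at their measured range, and GPS for broader association.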